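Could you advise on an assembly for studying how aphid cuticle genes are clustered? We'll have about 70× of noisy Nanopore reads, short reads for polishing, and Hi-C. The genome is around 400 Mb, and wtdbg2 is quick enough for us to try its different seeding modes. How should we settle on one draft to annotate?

You'll be holding several answers to one puzzle, each reached by a different route. Such answers can be incomplete in different places, which no league table will reveal.

With wtdbg2, ordinary and homopolymer-compressed seeds probably find different overlaps, and can differ in the genes and joins they deliver. Keeping only the top run could make a cuticle cluster seem smaller or more scattered than it is.

Run both `-x ont -p 0 -k 17` and `-x ont -p 19 -k 0`. Match their BUSCO results gene by gene, even if the totals agree, and align the contigs. If each fills holes in the other, try quickmerge with the more complete run as query, as the result can beat both inputs. Check before polishing that it has gained in completeness as well as contiguity, and reject it if size or duplication has swollen.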